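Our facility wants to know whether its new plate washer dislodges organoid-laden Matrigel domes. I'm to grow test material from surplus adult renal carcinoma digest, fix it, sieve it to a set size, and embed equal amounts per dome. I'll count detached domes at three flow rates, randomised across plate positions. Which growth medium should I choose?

Edge wells might behave differently, but randomising positions keeps that from biasing the comparison.

I am expanding a mixture, so the recipe could determine which cells I end up with. R-spondin1 and A83-01 encourage normal kidney, whereas the carcinoma generally needs EGF and can forgo both. For a tumour model I'd keep EGF and omit those two, trusting side-by-side withdrawals over predictions from mutations.

Overgrowth only misleads when the answer depends on cell identity, though. These organoids will be dead, size-matched filler, spread equally across all flow rates. Normal epithelium may well take over, and I would still learn which setting lifts domes off plastic. I'll use our ordinary rich medium and harvest when there is enough.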